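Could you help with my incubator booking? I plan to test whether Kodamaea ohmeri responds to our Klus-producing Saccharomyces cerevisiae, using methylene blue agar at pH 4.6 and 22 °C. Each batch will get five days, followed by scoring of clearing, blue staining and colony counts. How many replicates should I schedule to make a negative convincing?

Before choosing a number, notice that your measurements all depend on cells being harmed. Repetition reduces random error, but preserves anything the methods jointly miss. In mouse tissue, stains against two parts of one repeat protein can both be blank although denatured extracts contain it. Both need an accessible target, and the protein's shape possibly denies them one.

Your equivalent of accessibility is death or inhibition. More five-day batches would only make you surer of a negative that may be wrong. With prolonged incubation, K. ohmeri can develop a white, raised halo enriched in elongated cells around a Klus producer, without clearing, staining or significant loss of viability.

Book about ten independent replicates, each including the producer's toxin-cured derivative, confirmed to lack satellite RNA and killing activity. Keep the day-five reading, but reserve two weeks and inspect every two days. That is an untested starting schedule, so let a known halo-forming pair set the endpoint if you have one. Allow microscope time to count elongated and normal cells beside both spots and in distant lawn. Record "no response detected" only if shape, growth and survival all remain unchanged with working controls.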